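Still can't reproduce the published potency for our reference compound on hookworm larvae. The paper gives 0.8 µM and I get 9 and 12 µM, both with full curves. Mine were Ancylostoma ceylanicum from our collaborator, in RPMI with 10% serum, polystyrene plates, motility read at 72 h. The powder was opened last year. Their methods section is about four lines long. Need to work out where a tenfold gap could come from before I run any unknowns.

My best bet is that you and the authors are running different assays, since 9 and 12 µM agree well. I'd check these in order:

1. The larvae or endpoint may differ. Developing L1, sheathed L3 and exsheathed L3 can have very different sensitivities, as can species and isolates, and development assays often give lower values than motility. Ask the authors for their stage, larval age, medium and readout, and match those.

2. Serum may be binding the drug, which can easily cost tenfold with a lipophilic compound. Compare 0, 1 and 10% serum, each with its own controls.

3. Compound may be precipitating or sticking to plastic. Do the serial dilution in DMSO, add it directly to the wells, and look for crystals.

4. The powder may have degraded or taken up water, though water alone wouldn't explain tenfold. Try a fresh lot, and check the salt form and whether the paper's units were µg/mL.

The quickest test is one batch of larvae with old and new powder, each with and without serum, read at 24, 48 and 72 h. Use a standard stimulus before scoring, such as warm water, because healthy L3 often lie still.

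If you still get about 10 µM with fresh powder, adopt that as your in-house reference value, include it on every plate, and start your unknowns.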